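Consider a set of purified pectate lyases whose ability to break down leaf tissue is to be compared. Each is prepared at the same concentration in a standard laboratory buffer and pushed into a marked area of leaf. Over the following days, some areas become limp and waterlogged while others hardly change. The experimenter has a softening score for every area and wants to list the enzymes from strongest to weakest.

Each score roughly equals the enzyme's full strength, times the share expressed at that pH, plus injury from the buffer. Because optima differ, that share can range from almost none to all, so a common buffer can reverse the true order.

Isolating strength therefore takes two moves. First, maximize every share: measure each enzyme's activity across approximately pH 3.8 to 10, then dialyze it into buffer at its maximum. Second, remove the injury term: infiltrate that same buffer next to the enzyme and score the difference. Those differences rank the candidates under their own favorable conditions.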